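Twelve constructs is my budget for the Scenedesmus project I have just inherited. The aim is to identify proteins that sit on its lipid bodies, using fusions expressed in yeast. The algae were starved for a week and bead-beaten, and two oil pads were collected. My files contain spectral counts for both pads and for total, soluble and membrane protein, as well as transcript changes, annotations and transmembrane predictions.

I need to settle which column to trust most. These pads will be crude, and even an authentic coat protein could have a ratio near one against every control. An enrichment filter could throw away just what I want, so abundance will lead.

First I'll look for intact stained droplets and plenty of the major droplet protein. If both are there, I'll proceed however flat its ratios are, and I won't calibrate anything on them.

Next I'll require two peptides and presence in both pads. My score is counts over length, divided by the sum of those values in the sample, averaged across pads. A score in the upper 10% earns admission by itself. I'll also admit proteins found only in pads, enriched over tenfold against any control, induced over fivefold, or resembling lipid-related proteins, but they all queue by score once clear contaminants are gone. Consistent enrichment breaks near ties, and about three constructs go to abundant, unenriched candidates. Induction and predicted anchors won't let anything jump the queue.

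These thresholds are provisional, so lipid costaining will be my check. A miss in yeast might only mean that an algal binding partner is absent.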